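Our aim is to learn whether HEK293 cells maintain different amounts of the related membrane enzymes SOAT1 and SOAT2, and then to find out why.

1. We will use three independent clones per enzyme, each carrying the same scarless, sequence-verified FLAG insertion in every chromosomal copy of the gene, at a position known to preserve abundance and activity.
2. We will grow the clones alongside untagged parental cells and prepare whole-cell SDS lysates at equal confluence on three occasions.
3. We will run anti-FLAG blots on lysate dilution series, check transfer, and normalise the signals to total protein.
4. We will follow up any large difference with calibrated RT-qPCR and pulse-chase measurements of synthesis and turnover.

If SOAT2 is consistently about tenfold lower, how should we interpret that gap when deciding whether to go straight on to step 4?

For a tenfold gap to be entirely artificial, something would have to hide about ninety percent of SOAT2 while sparing SOAT1, across three clones and three preparations. I find little in this outline that could do that.

Both proteins are detected through the same epitope with the same antibody, and denaturation should largely remove differences in its accessibility. Every gene copy is tagged, so there is no unseen untagged pool, and the insertion site is known to preserve abundance. HEK293 cells may carry different numbers of the two genes, but that would probably contribute twofold or less, and would be a real cause of different abundance anyway. Independent clones make a clonal accident unlikely.

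The enzymes are similar in size, at a little over five hundred residues each, so I expect only modest transfer differences, and transfer is being checked. Loading errors after total protein normalisation should amount to tens of percent. The dilution series will expose a nonlinear signal and show whether SOAT1 lysate diluted tenfold really matches undiluted SOAT2 lysate. Parental cells will reveal any background band under the weaker signal.

Their hydrophobicity makes me consider recovery, but whole-cell SDS lysis avoids the selective losses of mild extraction or membrane fractionation. Such proteins can aggregate when boiled, though with the gentle warming usual for membrane enzymes I would not expect one relative to disappear almost completely. Masking of FLAG by tyrosine sulfation also seems remote, since that happens in the Golgi lumen and both enzymes reside in the endoplasmic reticulum.

The direction makes biological sense too. SOAT1 is broadly expressed, whereas SOAT2 is mainly an intestinal and liver enzyme. My first guess is therefore less SOAT2 mRNA, but the blot cannot establish that. Tenfold slower synthesis, tenfold faster degradation, or roughly threefold changes in each would give the same result, and those are the possibilities that calibrated RT-qPCR and pulse-chase measurements separate.

I would read the gap with good confidence as a real, roughly tenfold difference in steady-state abundance under these culture conditions, and go straight on to step 4.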